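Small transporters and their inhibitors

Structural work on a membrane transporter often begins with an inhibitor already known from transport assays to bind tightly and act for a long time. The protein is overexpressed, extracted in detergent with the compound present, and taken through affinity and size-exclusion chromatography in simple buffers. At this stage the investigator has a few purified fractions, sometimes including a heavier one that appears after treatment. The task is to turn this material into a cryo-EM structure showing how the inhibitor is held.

The most consequential choice is when to supply the ligand. A compound that is almost irreversible in an energized membrane can be missing from protein that met it only during extraction. The same compound may nevertheless bind the purified transporter, even though the stimulating ion gradient is gone.

The main dose therefore belongs after purification. For tight, hydrophobic inhibitors, a reasonable first condition is a two-hour incubation on ice at 100 µM, with more drug than protein. Binding can persist through one further drug-free size-exclusion run and concentration, so a poorly soluble compound need not be in every buffer. Weak ligands, such as small amines, are added at 1–10 mM for an hour on ice immediately before freezing and are never removed.

Early dosing is judged separately, by comparing chromatograms from treated and untreated extracts. A heavier peak is not proof of a filled site or an oligomer, because the transporter may have captured a host complex. Inspect the fraction for color and additional gel bands, and include the host proteome in the mass spectrometry search.

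A homogeneous host complex can be an asset, providing the mass that a small particle lacks for alignment. Where early drug encourages its formation, dose at both stages. Use colocalization and co-immunoprecipitation to ask whether the association is physiological, and partner-free structures to ask whether it distorts the transporter.

Always prepare grids both with and without the late addition, then compare pocket density and conformation. Interpretation of an early-only sample starts from the empty resting state, which for VMAT2 is lumen-facing and partially occluded. Ligand is built only into convincing density.

These recommendations derive from one truncated transporter in yeast, with late dosing shown only on its host complex, and results in other laboratories are mixed. Some proteins will keep their ligand throughout or recruit no partner. Confirm occupancy in your own maps before dispensing with the late dose.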